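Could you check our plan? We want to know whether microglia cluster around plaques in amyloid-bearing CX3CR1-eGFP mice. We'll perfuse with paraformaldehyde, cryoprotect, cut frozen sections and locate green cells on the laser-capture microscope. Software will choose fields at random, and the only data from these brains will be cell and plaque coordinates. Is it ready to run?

Most people would worry about favouring crowded fields, but your random selection deals with that.

I also paused over the step that protects the label. Strong signals often survive without such help, and the habit becomes expensive when the protection harms something else you need. That happens in laser capture for RNA sequencing, where fixation lowers RNA yield and quality. There, sucrose perfusion and an overnight sucrose soak keep bright eGFP cells visible through ethanol and xylene without fixative, allowing RNA integrity numbers above 8.

Your RNA will suffer too, but you are recording only positions, and damaged RNA cannot change the distance from a cell to a plaque. Fixation holds that anatomy in place. Perfuse with your usual paraformaldehyde and map the cells as planned.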